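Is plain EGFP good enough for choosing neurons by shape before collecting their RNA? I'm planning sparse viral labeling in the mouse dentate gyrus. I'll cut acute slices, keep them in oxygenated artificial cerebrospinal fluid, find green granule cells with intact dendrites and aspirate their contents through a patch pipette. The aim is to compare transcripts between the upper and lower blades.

**Best answer:** EGFP suits this job. Soluble GFP fails as a guide to shape when mouse brain is frozen unfixed and the sections are air-dried and treated with ethanol and xylene, as they often are for laser capture. That is when you would choose a transmembrane fusion such as ChR2-YFP. You will be selecting living neurons in acute slices, where soluble EGFP fills the soma and dendrites normally. Collecting RNA afterward doesn't change what you can see beforehand. Keep your construct and pick the cells by fluorescence as usual.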